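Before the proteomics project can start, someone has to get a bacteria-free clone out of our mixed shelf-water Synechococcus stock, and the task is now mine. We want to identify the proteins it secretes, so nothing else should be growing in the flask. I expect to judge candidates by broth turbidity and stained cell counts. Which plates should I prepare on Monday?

Normally I'd make pour plates, but even well-separated colonies in those often harbor heterotrophs. Certain strains come clean when grown on top of a filter instead, and it's worth finding out whether this one does. That means seeding soft Pro99 agarose with live Henriciella helpers, laying on a 0.2 µm filter, and fully drying 10 µL drops holding about one cyanobacterium apiece. Colonies appearing over four to six weeks will probably be clones. I'll test many in broth and by flow cytometry, then send contaminated candidates through another round.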